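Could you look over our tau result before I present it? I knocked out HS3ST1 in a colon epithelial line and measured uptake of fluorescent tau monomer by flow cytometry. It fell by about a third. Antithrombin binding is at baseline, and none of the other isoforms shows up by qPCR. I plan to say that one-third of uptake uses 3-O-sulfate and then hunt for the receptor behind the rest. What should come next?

Hold off on that split, because the remaining uptake could use 3-O-sulfate too. Your cells may retain the bulk of it in motifs antithrombin ignores, even with a clean qPCR panel. Few measurements exist, so check your clone.

Purify heparan sulfate from about four million protease-digested cells per genotype, with a carbon-13 recovery standard. Add labeled standards for several 3-O-sulfated motifs, cleave with heparin lyases I and II, add labeled disaccharides, and tag with 2-aminoacridone. Make sure the LC-MS/MS covers tetrasaccharides, where many of these sites end up. Multiply each native-to-standard area ratio by the standard amount and see which species actually fell.

Meanwhile, restore active or catalytically inactive HS3ST1. Rescue by the active enzyme alone shows that its products contribute, whatever else remains.

Before the receptor hunt, treat the knockout with heparinase. If uptake drops further, compare competitor oligosaccharides with and without a single 3-O-sulfate, allowing for charge effects. In your talk, call the remainder "uptake that persists without HS3ST1."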